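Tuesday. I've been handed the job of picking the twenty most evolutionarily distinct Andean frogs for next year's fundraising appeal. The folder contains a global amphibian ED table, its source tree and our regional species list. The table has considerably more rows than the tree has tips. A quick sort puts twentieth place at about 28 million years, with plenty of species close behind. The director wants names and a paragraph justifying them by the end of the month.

More rows than tips means some scores were imputed. I shouldn't discard the whole table, because although missing relatives raise ED mathematically, tree-derived scores may barely shift overall. The filled-in values are my worry. Genus or family means can be over a third too high, and sharing relatives' ED can lose a third to a half. A hybrid may average out yet still misjudge species that are really missing.

First, I'll tag each score by origin and look up the imputation method. I'll count imputed frogs above or near 28, and look well below too, since a shared score of 16 could belong on the list. If none could plausibly qualify, my quick sort will do.

Otherwise, I need the best-sampled dated tree of the whole clade. The key is to estimate where missing species sit and let their scores follow. I'll fix the molecular topology, constrain each to its genus or family, and sample complete trees using PASTIS and MrBayes with a pure-birth prior.

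On each tree I'll compute ED = Σ(L/n), adding branch length over number of descendant species from root to tip. The function is picante::evol.distinct, with type = "fair.proportion".

Next I'll rank the medians and only then keep Andean species, because pruning earlier would remove relatives living elsewhere. I'll record how often each frog makes the twenty.

Other labs' experience is mixed, so I need my own check. I'll plot old scores (y) against new (x), coloured by method, and calculate each group's median log(old/new), inspecting clades separately. Tree-derived points should lie near the 1:1 line. If they don't, I'll examine dating and sampling. I'll also watch for oversplit genera, which lower ED even on complete trees.

If I can't rebuild, I'll rank tree-derived scores and assess the rest individually. A frog that split from its closest living relative earlier than the cutoff has a case whatever its imputed score. Those lacking evidence either way go to the director as unresolved.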